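Warm a Triton X-114 extract and it separates into two layers, with lipid-anchored proteins in the detergent. Aggregated proteins, however, partly remain in the water and appear anchorless, probably because their lipid is buried. Unfolding them first sends nearly all into the detergent.

Similarly, where alpha-synuclein is aggregating, nerve terminals can look empty with one antibody while another, directed at a distant site, still finds protein. Aggregation possibly hides the first site. Both tests need a feature to be exposed before they can register it.

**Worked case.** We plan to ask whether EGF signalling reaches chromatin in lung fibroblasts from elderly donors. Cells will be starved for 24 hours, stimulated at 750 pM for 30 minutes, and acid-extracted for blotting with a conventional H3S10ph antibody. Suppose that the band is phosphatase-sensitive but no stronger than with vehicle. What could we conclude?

The inference rests on a single epitope, and any molecules in which it is obscured drop out of the measurement. Here the cover is dimethylation at lysine 9 of histone H3, which stops many antibodies from recognizing phosphorylated serine 10. In starved fibroblasts, EGF's detectable effect can be confined to those very tails, so a healthy response could be recorded as a defect of ageing. Phosphatase sensitivity says nothing about unseen forms. Findings vary among laboratories, making a local check necessary.

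Unfolding cannot shed a covalent mark, so borrow the synuclein remedy of a second antibody. Probe for H3K9me2S10ph, after confirming that the antibody binds the doubly modified peptide and neither singly modified nor unmodified ones. Run conventional H3S10ph alongside, normalize each to total H3, and examine both before calling any donor unresponsive.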